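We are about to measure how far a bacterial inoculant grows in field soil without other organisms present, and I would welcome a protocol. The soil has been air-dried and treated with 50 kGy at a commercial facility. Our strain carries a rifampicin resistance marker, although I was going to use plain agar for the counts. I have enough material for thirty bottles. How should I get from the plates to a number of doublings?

Reserve some of those bottles for soil without inoculant. You cannot assume that 50 kGy killed everything, especially in dry soil, where bacteria such as *Deinococcus* can withstand very high doses. After wetting, a few survivors may flourish on nutrients from killed cells, adding to your counts and possibly suppressing your strain. Evidence on the frequency and size of this problem is sparse, so let your own batch decide.

1. Begin by moistening and incubating samples from each irradiated batch. Plate them periodically and allow the plates a week or more. A blank result immediately after wetting is insufficient, because survivors may still be too rare to detect.

2. If you find growth, autoclave the soil in the experimental bottles no more than a few days before inoculation, and repeat the test. Try one 20-minute cycle at 123°C with roughly 50 g of moist soil per 500 mL bottle. Treat every bottle identically, since autoclaving changes soil chemistry.

3. Give replicate control bottles sterile liquid in place of cells, and otherwise handle them like the rest. Plate them whenever you sample, especially on the final day, and report the lowest count you could have detected.

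4. Add washed cells to the other bottles. Take a sample that day to establish recovery, then continue until the population plateaus.

5. Put your marker to use by spreading each sample on both plain and rifampicin agar. Provided control soil yields nothing on rifampicin, the ratio of selective to plain counts estimates the fraction, f, belonging to your strain.

6. Compute net doublings as log2(fN/N0). Here N is the plain-agar count and N0 is the inoculant recovered on day zero, each per gram of dry soil.

With clean controls and confirmed identity, plain agar is adequate and you need no extra sterilization. With neither check, a rising total would not establish that your inoculant grew.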